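How much of a blocker's effect belongs to its target?

In leaves, streptomycin halts chloroplast protein production. It also makes the protective pigment zeaxanthin linger, although the enzyme that removes it is produced outside the chloroplast. The effect seems indirect, possibly a response to interrupted photosystem repair.

In binding assays, unlabelled antibody fragment is used to compete a labelled version off its receptor. If that version bears a cell-penetrating peptide, binding can fall even on cells thought to lack the receptor. The mechanisms differ, but each treatment changes something presumed untouched.

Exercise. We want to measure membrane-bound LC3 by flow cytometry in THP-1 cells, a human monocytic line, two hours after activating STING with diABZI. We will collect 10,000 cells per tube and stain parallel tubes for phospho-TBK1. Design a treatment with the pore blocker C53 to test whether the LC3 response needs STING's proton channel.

Solution. Again, a fall in total signal is to be assigned to one target. The process presumed untouched is STING's transport through the Golgi, which this cytometer cannot see. Like displaced nonspecific binding, lost transport would swell the apparent target contribution. Subtracting a STING-negative control won't help, since those cells lack both STING transport and the channel.

Given simultaneously with agonist, C53 can trap STING in pre-Golgi puncta without preventing TBK1 phosphorylation. Results differ between labs, so treat this as a possibility to check in THP-1 cells.

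Image STING, GM130 and LC3 half-hourly after agonist alone. Add C53 once Golgi overlap peaks but before LC3 puncta appear, and harvest at two hours. Include each compound alone and both together, and reserve cells from every condition for confocal imaging, to verify that delayed C53 lets STING reach and leave the Golgi.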